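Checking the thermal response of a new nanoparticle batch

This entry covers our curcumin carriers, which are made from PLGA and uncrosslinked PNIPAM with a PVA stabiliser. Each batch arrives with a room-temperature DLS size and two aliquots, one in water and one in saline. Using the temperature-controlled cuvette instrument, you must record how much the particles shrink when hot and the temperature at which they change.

A result taken from one slow temperature scan could wrongly fail a good batch. Gradual heating can conceal almost all the shrinkage, and longer holds in water do not restore it.

1. Read five times at 25 °C, always at the same concentration, because concentration can affect hot size.
2. Heat uninterrupted to 60 °C at 10 °C/min or more, logging the sample's actual rate. This matters most, because faster crossing of the transition produces smaller particles.
3. Allow about 30 seconds for settling, then read five times. Measure saline promptly, since aggregation may continue for hours. Salt behaviour is uncertain for these blends, so compare with water.
4. Cool to 25 °C and cycle three to five times to check reversibility.
5. Find the transition separately, since a jump passes it too quickly. Use every degree from 30 to 36 °C, then 38, 40 and 60 °C.
6. Enter 100 × (1 − hot diameter/cold diameter) from the jump. Include rate, weighting, medium and time since heating, because batches are comparable only when these match.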